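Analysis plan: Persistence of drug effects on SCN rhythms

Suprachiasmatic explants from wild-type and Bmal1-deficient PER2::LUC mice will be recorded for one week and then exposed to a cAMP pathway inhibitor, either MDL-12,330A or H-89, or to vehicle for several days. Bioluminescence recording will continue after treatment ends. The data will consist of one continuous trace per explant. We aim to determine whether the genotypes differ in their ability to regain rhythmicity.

Bmal1-deficient explants generally need two washouts to resume cycling after these inhibitors, whereas wild-type explants need one. Comparing genotypes after a single washout would therefore overstate permanent loss in the mutants.

The primary endpoint will be the fraction rhythmic after the second washout. All explants will be transferred to fresh drug-free medium, recorded for three to seven days, transferred again and recorded for at least seven more. The exception is a mutant handling control, which will receive fresh inhibitor on both occasions. The fraction rhythmic after the first washout will be reported as a secondary endpoint.

Recovery will mean repeated peaks in the detrended trace, with intervals comparable to that explant's baseline. An isolated post-transfer peak will not count, and a stable 24-hour period will not be required. No explant will undergo a viability challenge or be classed as persistently suppressed before the final window closes.

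Because the supporting evidence is sparse and qualitative, the timings are provisional. Reporting both endpoints will show whether the pattern holds here.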